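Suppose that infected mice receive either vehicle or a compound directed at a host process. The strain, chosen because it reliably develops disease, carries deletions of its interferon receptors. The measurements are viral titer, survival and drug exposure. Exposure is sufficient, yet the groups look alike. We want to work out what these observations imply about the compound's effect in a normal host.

The conventional reading equates the effect in these mice with the effect in any host, which silently assumes that the drug needs no interferon signaling. Knowing its target does not justify that assumption.

Write log10 titer as

L = B(g) − T × (a + b × g).

Here g is 1 with intact receptors and 0 without, T is 1 for drug and 0 for vehicle, and B(g) is baseline replication. The terms a and b represent interferon-independent and interferon-dependent inhibition.

Subtracting within a genotype cancels the baseline:

R(g) = log10(vehicle titer / treated titer) = a + b × g.

Deficient animals reveal only a, however large b may be. Finding b = R(1) − R(0) requires both genotypes.

Therefore, before deciding, infect primary macrophages from deficient and wild-type mice under equal conditions, with vehicle or nontoxic drug. Ensure measurable wild-type replication, and test b as the genotype-by-treatment interaction. Positive R(1) with R(0) near zero makes the animal failure inconclusive. Positive values for both make it more credible.

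Strain background can also contribute to b, and empirical support is sparse, so verify the attribution with matched knockouts.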